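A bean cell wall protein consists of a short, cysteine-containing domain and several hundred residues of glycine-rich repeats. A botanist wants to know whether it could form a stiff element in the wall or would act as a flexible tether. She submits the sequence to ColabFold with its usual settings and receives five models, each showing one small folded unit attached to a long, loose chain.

Check alignment depth at every residue, and if the repeats are sparsely covered, predict again from an unmasked Jackhmmer search. This follows from how the models arise. AlphaFold2 draws structural information from aligned sequences. The default MMseqs2 search can miss repeats, probably by suppressing compositionally biased matches. Uncovered repeats tend to emerge as coil, so a flexible tether and a failed search can look identical. Jackhmmer can supply hundreds of times more sequences, testing whether the coil survives deeper coverage. Because those hits may share only composition, a consistent new fold still needs experimental support.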